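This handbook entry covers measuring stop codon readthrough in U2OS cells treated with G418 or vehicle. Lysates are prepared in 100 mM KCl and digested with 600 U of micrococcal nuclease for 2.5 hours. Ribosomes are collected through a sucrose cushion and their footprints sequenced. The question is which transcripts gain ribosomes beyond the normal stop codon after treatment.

Extra 3′UTR reads are a concern when this nuclease is used mildly at high salt, where they can make up about a fifth of mRNA reads. That effect differs between laboratories and should be checked by anyone adopting those conditions. This procedure digests thoroughly at low salt, so the standard readthrough workflow applies.

1. Use the same buffer, detergent and amount of lysate for drug and vehicle samples, so that their digests are comparable.
2. Complete the full incubation, because abundant unrelated 3′UTR fragments would hide readthrough.
3. Isolate ribosomes identically and sequence biological replicates, so that treatment effects can be judged against ordinary variation.
4. Measure read density between the annotated stop and the next in-frame stop, since ribosomes that read through travel along this stretch. Exclude the peaks at the stops themselves.
5. Divide by the density in the same transcript's coding region, to account for how heavily it is translated.
6. Take transcripts whose ratio rises consistently with G418 forward to reporter assays, which test readthrough independently.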